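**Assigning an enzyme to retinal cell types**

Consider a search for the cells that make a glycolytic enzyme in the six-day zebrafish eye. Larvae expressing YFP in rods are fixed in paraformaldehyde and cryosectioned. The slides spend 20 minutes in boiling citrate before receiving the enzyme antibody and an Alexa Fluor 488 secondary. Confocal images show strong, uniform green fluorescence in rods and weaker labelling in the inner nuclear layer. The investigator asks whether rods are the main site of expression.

These images leave rod expression undetermined. Although boiling citrate can extinguish GFP, YFP can survive it, even with lithium borohydride bleaching. YFP shares the 488 channel and fills the cytoplasm just as the enzyme would, so it could explain the entire rod signal. The inner nuclear labelling, in cells without reporter, may be real if the antibody is specific.

The decisive step is to repeat the stain with a far-red secondary, such as Alexa Fluor 647, leaving green to mark rods. Staining non-transgenic siblings also works. Include a no-primary slide from the YFP line, since a wild-type slide cannot reveal surviving reporter. Accept rod expression only if it appears in far-red or in the siblings and vanishes without the primary.

Evidence for survival is qualitative, covers a few larval lines and varies between laboratories. Check your own line by photographing unstained sections before and after boiling, at the staining exposure, beside a boiled non-transgenic sibling. Use 488 dyes only if the transgenic rods fall to that background.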